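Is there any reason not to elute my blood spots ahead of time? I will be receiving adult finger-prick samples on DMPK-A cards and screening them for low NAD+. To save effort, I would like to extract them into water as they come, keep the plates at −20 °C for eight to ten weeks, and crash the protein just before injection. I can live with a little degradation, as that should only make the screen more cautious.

Your screen would actually become less cautious. On that timescale, frozen water eluates from DMPK-A cards read from about half again as high to almost triple their original NAD+, as do those from untreated cards. If deficient blood rises as healthy blood does, you could clear the very people you want to find.

Crash the protein first and freeze second. For every 50 µL of eluate, add 100 µL of acetonitrile. Whether the rise comes from surviving enzymes, as seems likely, or from a dwindling internal standard, this prevents it. The same addition after storage will not bring the value back. If you have yet to buy cards, DMPK-B is another solution, but order that exact product and refrigerate it at 4 °C.

To verify your handling, split eluates from a few donors between immediate analysis and ten weeks frozen, with and without solvent, and require 85–115% agreement. Include fresh blood to gauge recovery. Replace any result from an old water plate using validated spare spots or new samples.

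With your DMPK-A cards, put acetonitrile in every well on extraction day.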